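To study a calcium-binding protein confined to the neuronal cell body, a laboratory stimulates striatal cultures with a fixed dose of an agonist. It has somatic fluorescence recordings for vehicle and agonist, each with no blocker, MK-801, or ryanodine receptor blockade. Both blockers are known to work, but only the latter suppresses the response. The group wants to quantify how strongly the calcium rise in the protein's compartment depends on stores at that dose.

A quick ratio of raw brightness would confuse dye loading and the blocker's own effects with inhibition. Loading scales the signal, so subtract background and use ΔF/F₀. Blockers can shift that value, so subtract matched controls. This gives fractional block = 1 − (agonist with blocker − blocker alone)/(agonist − vehicle).

Somatic recordings can miss dendritic NMDA receptor influx, which matters for claims about the whole neuron. This question concerns only the cell body, so these recordings suffice. A value near one under store blockade means that the somatic rise depends almost entirely on stores.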